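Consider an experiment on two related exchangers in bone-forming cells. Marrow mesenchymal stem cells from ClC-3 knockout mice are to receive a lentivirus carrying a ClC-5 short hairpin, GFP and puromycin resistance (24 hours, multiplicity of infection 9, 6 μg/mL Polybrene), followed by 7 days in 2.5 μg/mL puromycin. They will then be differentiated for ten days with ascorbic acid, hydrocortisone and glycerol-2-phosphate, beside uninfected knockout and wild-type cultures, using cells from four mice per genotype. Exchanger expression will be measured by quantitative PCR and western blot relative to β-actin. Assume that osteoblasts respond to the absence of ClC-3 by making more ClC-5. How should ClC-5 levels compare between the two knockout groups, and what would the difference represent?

Given the assumed compensation, I expect uninfected knockout osteoblasts to contain more ClC-5 than wild type. The hairpin acts on that transcript, and because the vector integrates, silencing should persist through selection and differentiation. Seventeen days or so is ample for existing protein to turn over.

I then wonder what else the infected cells experience. Polybrene can slow mesenchymal stem cell proliferation. Virus and hairpin RNA can provoke antiviral responses, abundant hairpin can compete with microRNAs, and GFP adds a small expression burden. Puromycin thins the culture and selects a subset of cells, although at a multiplicity of nine many should be resistant. Together, these could delay differentiation and shift ClC-5 indirectly. Ascorbate, hydrocortisone and glycerol-2-phosphate also change gene expression, but every group receives them.

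How large would that handling effect need to be? An effective hairpin in selected cells typically removes roughly 70 to 90% of its target, so handling would have to move ClC-5 severalfold to imitate or hide it. Polybrene and the inoculum are gone more than two weeks before harvest, and selection ends ten days before it. A modest residual shift is plausible, but I see no particular reason for one that large. Likewise, β-actin can vary with density and differentiation, but is unlikely to differ severalfold between these two groups.

I therefore expect ClC-5 RNA and protein to be substantially lower in the hairpin-treated knockout cells, with ClC-3 absent from both groups. The difference should mainly represent sequence-specific knockdown of the elevated ClC-5. It does not measure the compensatory increase itself, since the hairpin also removes basal expression and may take levels below wild type. That increase comes from comparing uninfected knockout with wild type. A similarly selected non-targeting vector would refine the knockdown percentage and matter for any claim about mineralisation, but is unlikely to change this reading.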